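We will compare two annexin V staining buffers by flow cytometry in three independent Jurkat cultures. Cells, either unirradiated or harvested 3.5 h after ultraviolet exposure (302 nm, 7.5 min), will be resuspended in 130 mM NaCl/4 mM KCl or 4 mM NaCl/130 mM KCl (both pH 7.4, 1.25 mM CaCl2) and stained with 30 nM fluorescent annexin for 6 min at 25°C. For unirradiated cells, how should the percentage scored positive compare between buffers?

Annexin V binds, in a calcium-dependent way, to phosphatidylserine on the outer face of the plasma membrane. Healthy Jurkat cells keep nearly all of this lipid on the inner face, so the positive cells in an unirradiated culture are mainly the few already dying. High potassium depolarizes cells and may strengthen binding, but that matters little where there are almost no sites to bind.

Could the potassium buffer itself expose new sites? That would require scramblase activation, through either a large rise in cytosolic calcium or apoptotic caspase activity. Six minutes at 25°C is far too short for an apoptotic response, and depolarization tends to reduce calcium entry into Jurkat cells. Both buffers are also close to isotonic and match in calcium and pH, so appreciable new exposure is unlikely.

We therefore expect a low and essentially equal percentage positive in both buffers, roughly a few percent in healthy cultures. The cells already dying may stain more brightly in high potassium, but most will be above the threshold in either buffer.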